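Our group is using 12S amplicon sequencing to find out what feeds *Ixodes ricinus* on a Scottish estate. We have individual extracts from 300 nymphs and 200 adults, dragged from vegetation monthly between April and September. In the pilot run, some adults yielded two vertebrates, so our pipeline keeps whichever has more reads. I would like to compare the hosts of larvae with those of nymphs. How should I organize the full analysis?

Stop keeping only the top host, and report every adult detection as "larval or nymphal meal, stage unresolved." Ticks digest blood inside midgut cells, where remnants can outlast two molts. Larval host DNA may be found about as often as nymphal host DNA, even with no trace of the later meal. Treating all adult detections as nymphal would exaggerate how much larval hosts feed nymphs and blur your comparison.

1. Amplify each extract in triplicate alongside negative controls, since one aliquot can miss scarce template.
2. Estimate larval hosts from the questing nymphs, which have fed once.
3. Retain both hosts in an adult when controls are clean and reads have not been misassigned. Neither read count nor expected host preference dates a meal. Investigate more than two hosts per adult, or more than one per nymph, for contamination or interrupted feeding.
4. For each stage separately, divide each host's detections by all host detections, counting a host once per tick. Call these shares of detected meals. Do not adjust for blood DNA content, because DNA-rich blood is not necessarily detected better.
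5. Compare detection rates and shares across months. Detection generally fades after molting, at rates that can differ by host, so a seasonal shift need not mean feeding changed.
6. Test claims about nymphal hosts with (A − fL)/(1 − f), the approximate nymphal share. A is the host's share in adults, L its share in questing nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability. Vary f widely, discard values giving negative shares, and keep only conclusions that hold throughout.
7. Identify nymphal hosts independently, for example by collecting nymphs from animals.

Laboratory evidence for this persistence is sparse and mixed, and supplies no field correction factor. Check it by sequencing adults raised on a different known blood at each stage.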